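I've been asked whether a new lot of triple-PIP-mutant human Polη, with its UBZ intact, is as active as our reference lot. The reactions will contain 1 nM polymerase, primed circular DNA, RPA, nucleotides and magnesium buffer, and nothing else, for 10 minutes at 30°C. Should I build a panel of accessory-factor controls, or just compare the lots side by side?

A binding-defective enzyme makes me pause, because its former partner can get in its way on the substrate. With RFC present, this mutant extends less with PCNA or monoubiquitinated PCNA than without, apparently because the loaded ring hampers access to the primer. The UBZ is no help without a PIP box. A weak clamp lane could thus make good protein look bad.

But that requires a clamp, and my mixture has neither PCNA nor its loader. No ring can be responsible for a weak signal here, so the panel would add nothing.

I'll compare the lots directly at equal concentration, keep extension below saturation, and measure the fraction of primers passing a fixed length. A reproducible shortfall will mean that the new lot is less active.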